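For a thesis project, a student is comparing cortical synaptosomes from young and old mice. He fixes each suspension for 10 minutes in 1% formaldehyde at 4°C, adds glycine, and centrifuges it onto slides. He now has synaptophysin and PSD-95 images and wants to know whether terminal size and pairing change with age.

**Why might his measurements mislead?**

Formaldehyde clumps suspended synaptosomes even under these gentle conditions, enlarging apparent terminals and creating false pairs.

**How should he prepare them instead?**

He should apply the crosslinker EGS at 2–2.5 mM in PBS for 10 minutes and quench with glycine. The negatively charged particles then bind polylysine-coated glass without centrifugation or surface crosslinking.

**Can he then trust every pair?**

No, because aggregates also form without fixative. He should minimize pelleting and delays, then check for particles carrying both VGLUT1 and VGAT, which rarely share a terminal.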